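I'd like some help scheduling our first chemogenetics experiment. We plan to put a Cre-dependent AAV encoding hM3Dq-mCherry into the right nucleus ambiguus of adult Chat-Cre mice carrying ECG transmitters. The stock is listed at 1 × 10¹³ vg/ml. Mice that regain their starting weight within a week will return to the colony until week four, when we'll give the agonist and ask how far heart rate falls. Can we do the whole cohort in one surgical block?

Run a few mice for the full four weeks first, using tenfold-diluted virus and examining them daily. Practical experience shows that AAV in the ventrolateral medulla can cause abrupt toxicity two to three weeks after injection. A mouse could meet your weight criterion and still become ill before its first dose of agonist. Neither the cause nor the vectors at risk are known, so dilution is the first precaution to try, and the pilot tells you whether your lot is tolerated.

1. Read the measured titer on the lot certificate, since it may exceed the listed value. Mix one part stock with nine parts sterile vehicle for a nominal 1 × 10¹² vg/ml.
2. In Cre-positive mice, place 50 nl at each of three sites spaced 300 µm apart rostrocaudally. Leave the pipette for five minutes before each withdrawal. Stay clear of the dorsal motor nucleus of the vagus, which also supplies the heart.
3. Log the dose as titer in vg/ml × volume in nl × 10⁻⁶. At the nominal titer, each mouse receives 1.5 × 10⁸ vg.
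4. Agree on humane endpoints, then weigh each mouse and observe its breathing and activity every day until perfusion.
5. At week four, give the agonist and record the ECG as you would in the main experiment. Then immunostain the medulla for mCherry and a neuronal marker to see where the receptor is expressed and whether the neurons are intact.

If mice deteriorate late or neurons are missing, reduce the dose or switch lot or promoter, and repeat the pilot. If they stay well but show no expression, examine placement and staining before using more virus. Once you have healthy mice with expression in the right cells, book the surgical block with that lot and dose, and continue daily checks for the whole cohort.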